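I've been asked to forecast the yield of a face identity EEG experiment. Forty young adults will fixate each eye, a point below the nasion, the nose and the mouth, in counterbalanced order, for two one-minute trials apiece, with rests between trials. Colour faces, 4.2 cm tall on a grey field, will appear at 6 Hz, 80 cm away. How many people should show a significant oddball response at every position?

Fatigue is the first thing anyone will ask about, but ten minutes of viewing, broken by rests, is a light load.

More important is that each stimulus is both fleeting and small at the eye: 4.2 cm at 80 cm is only 3°. Seeing that something has appeared takes little detail, whereas telling it from a similar thing takes more, possibly more than a moment's view of a miniature supplies. And when success means passing several tests, a modest loss on each compounds.

So I expect a convincing 6 Hz response in nearly everyone, alongside an identity response that comes and goes. We could easily read those gaps as personal fixation preferences, when noise around the threshold can produce them unaided.

For numbers, I have to rely on what's known about faces. At 3°, with two minutes per condition, about 60% of tests are significant. Raising 0.6 to the fifth power gives a conservative 8%, or three of our forty. A more realistic figure is one in seven, so about six people, with wide uncertainty. Around thirty will pass at some positions only. Packing the features close to the fovea doesn't evidently make position irrelevant.

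I'll send that forecast with a request to make the faces at least 9.4 cm tall. That gives 6.7°, beyond which detection gains little, and should bring about 24 to 28 people through all five tests. I'd keep every position, but if the schedule ever forces us down to one, I'd use that size with fixation just below the nasion.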